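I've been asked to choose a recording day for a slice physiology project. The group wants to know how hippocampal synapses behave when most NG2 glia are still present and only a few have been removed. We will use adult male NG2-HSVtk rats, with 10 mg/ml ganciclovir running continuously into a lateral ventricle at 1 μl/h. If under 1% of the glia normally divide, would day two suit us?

The cell counts come from tissue under continuous killing, where the resting division rate sets no ceiling on loss. In these rats, two days of this infusion removes over 99% of hippocampal NG2 glia and damages or kills many neurons. I would be recording from injured slices almost empty of these glia. Because results vary between labs, I'll compare infused-side NG2+/Olig2+ density in transgenic littermates after two days of ganciclovir or vehicle. Meanwhile, I'm striking day two at this dose from the plan as our mild-depletion condition.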